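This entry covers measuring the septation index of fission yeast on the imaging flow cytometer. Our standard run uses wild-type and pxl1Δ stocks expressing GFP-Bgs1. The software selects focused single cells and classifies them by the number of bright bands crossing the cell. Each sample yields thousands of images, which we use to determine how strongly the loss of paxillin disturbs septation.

Comparing the two green strains is the customary analysis, but it probably understates the defect. GFP-Bgs1 partly rescues septation in pxl1Δ, and the control has no equivalent defect to rescue. Collecting more events cannot remove this bias.

1. Run matching untagged wild type and pxl1Δ alongside the tagged stocks, because only that pair shows the deletion without the rescue.
2. Stain all four with Calcofluor White and classify on that channel, so that detection does not depend on the fusion.
3. Count cells with one septum and with several separately, and inspect the gates, because long multiseptated cells can be discarded as clumps. Expect close to half of untagged mutant cells to be septated.
4. Report untagged mutant minus untagged control as the main effect, since it is free of the tag.
5. Subtract that value from the tagged difference and give a confidence interval across cultures. A negative value indicates suppression. This checks our stocks, as the rescue is known from just one construct.
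6. Mark older runs that used only GFP-Bgs1 strains as probable underestimates, so that nobody reads them as showing a minor role.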